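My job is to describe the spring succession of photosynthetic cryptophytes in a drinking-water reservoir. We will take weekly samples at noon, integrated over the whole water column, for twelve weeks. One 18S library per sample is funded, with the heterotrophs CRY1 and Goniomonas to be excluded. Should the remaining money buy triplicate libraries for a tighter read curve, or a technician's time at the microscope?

The usual worry is that cryptophytes swim up and down during the day, but whole-column samples take care of that.

What bothers me more is that a single identifier decides who gets counted, in a community where nobody has shown it to be exclusive. Identifiers are often shared with populations that were absent when the rule was made. In retinal organoids lacking the tumour suppressor RB1, dividing cone precursors display markers of other neurons, so those neurons seem to multiply while their share actually falls.

My marker is assignment to Cryptomonas or Teleaulax/Plagioselmis, and my impostors would be cryptophytes without visible chloroplasts. I could report their growth as an algal peak, particularly outside the main bloom. Triplicate libraries would reproduce that mistake three times.

I'll take the microscope. Excluding CRY1 and Goniomonas doesn't make the remainder photosynthetic, since abundant aplastidic cells seem to be assigned to those same genera. That placement is inferred and the evidence is narrow, but I have nothing that clears this reservoir. The technician will count and measure chloroplast-bearing cryptophytes in Lugol's samples every week, and my curve will be biovolume: concentration times mean cell volume, summed over taxa. On matching filters, we'll use general cryptophyte and CRY1 probes separately, scoring chloroplast fluorescence to see how many heterotrophs the exclusion misses. Reads will get their own panel.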